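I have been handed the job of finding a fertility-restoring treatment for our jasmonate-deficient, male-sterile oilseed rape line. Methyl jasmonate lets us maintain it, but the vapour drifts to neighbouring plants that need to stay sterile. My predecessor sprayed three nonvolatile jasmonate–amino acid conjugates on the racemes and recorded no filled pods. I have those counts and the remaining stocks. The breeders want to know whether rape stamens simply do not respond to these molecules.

I should get JA-Ile to restore pod set before judging any of the three. In jasmonate-deficient Arabidopsis, this known hormone does almost nothing for fertility when sprayed, although methyl jasmonate works well. Polar, nonvolatile compounds probably struggle to reach enclosed anthers, so the property our breeders want may also hinder delivery. That barrier is inferred, and I will have to check whether rape behaves similarly.

I will borrow the Arabidopsis conditions as a starting point, with six plants each receiving 500 µM JA-Ile, 440 µM methyl jasmonate or the 0.1% Tween-20 carrier daily for a fortnight. The methyl jasmonate plants get their own compartment. If only they set pods, the old counts say nothing about stamen responsiveness, and I will experiment with pipetting JA-Ile into young buds. Residue analysis of whole flowers would not settle this, because material on sepals counts toward the total.

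Once a route works repeatedly, I will put the candidates and all three controls through it together. For now, I can tell the breeders only that these sprays did not work.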